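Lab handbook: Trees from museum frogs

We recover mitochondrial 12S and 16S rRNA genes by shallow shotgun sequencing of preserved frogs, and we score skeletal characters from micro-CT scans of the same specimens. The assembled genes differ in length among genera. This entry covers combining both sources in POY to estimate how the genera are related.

1. Align the genes to secondary-structure templates, confirming stems by compensatory substitutions. If whole fragments enter unaligned, POY can shift nucleotides to fit the skeletal tree, hiding molecular conflict even under equal costs.

2. Load confidently aligned regions as prealigned, retaining gaps as a fifth state with equal costs. This matters most, because morphology can no longer rearrange those sites. Inspect them carefully, since mistakes become fixed too.

3. Load each ambiguous region as its own unaligned fragment. Join variable stem tips to their terminal loops, because nucleotides may move between them.

4. Separate non-homologous helices so that unrelated bases cannot be matched. Score each helix's presence as one character, and exclude nucleotides of novel helices without counterparts.

5. Add the skeletal characters at weight one, matching the equal sequence costs, and search everything together.

6. Run fixed sites, all molecules and morphology separately, then an unconstrained combined search. Distrust the loss of strong molecular clades when implied alignments change with morphology. Check this yourself, because evidence for the procedure is limited and concerns stability rather than accuracy.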